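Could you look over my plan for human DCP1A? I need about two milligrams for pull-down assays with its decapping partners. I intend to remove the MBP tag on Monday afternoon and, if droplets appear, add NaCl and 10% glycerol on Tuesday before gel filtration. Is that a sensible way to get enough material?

Move the rescue to Monday and include arginine. Yeast Edc3 and Pat1 condensates resist salt and glycerol in screening, yet arginine dissolves them, more readily at one hour than after a day. Whether human DCP1A follows suit needs testing.

Cleave a small portion. About an hour after droplets appear, compare buffer, NaCl, glycerol and an arginine series at matched pH and protein concentration. Spin, run the supernatants on a gel and test partner binding, alongside never-condensed protein in the same additives. Keep salt or glycerol if either restores binding-competent protein. If only arginine does, take its lowest effective dose.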